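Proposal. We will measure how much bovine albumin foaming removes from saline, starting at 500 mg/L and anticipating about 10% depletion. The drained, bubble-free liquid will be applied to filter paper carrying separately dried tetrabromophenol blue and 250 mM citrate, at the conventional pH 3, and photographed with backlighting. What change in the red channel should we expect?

Review. Bubbles could spoil the pipetting, but you are sampling liquid free of them.

Your expected signal depends on a convention established in other formats, and a reagent's best working conditions can shift when it is dried onto a new support. Here the conventional acidity is likely to compress your 50 mg/L drop into roughly one or two red-channel units. Spot scatter could hide that, and foaming would appear to remove nothing.

Tetrabromophenol blue on filter paper can yield two to three times as much change at pH 4. The cause hasn't been established and slopes vary between runs, so measure your own. Use 5–10 mM dye with 100–250 mM citrate, and calibrate in triplicate at pH 3, 4 and 5 side by side, reading at 15 minutes. Ignore how yellow the blank is. Test lower citrate too, since excess reduces the slope. Adopt the steepest condition that is linear around 450–500 mg/L, and multiply its slope by 50 mg/L for your prediction.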